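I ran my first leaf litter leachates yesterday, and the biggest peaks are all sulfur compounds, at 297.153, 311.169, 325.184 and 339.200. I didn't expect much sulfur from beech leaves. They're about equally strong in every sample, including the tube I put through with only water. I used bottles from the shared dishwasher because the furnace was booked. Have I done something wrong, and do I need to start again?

Those peaks are linear alkylbenzene sulfonates, common detergents, and almost certainly came from the dishwasher. Your water blank shows they aren't from the leaves, so running it was a good call.

I'd remake the leachates for your final data, because surfactants this strong suppress other signals and normal extraction won't remove them. Yesterday's spectra will do for a first look once you exclude the blank peaks.

Use glassware rinsed with ultrapure water and baked at 450 °C for four hours. If the furnace is still booked, rinse new glass bottles and caps three times each with LC-MS methanol and ultrapure water.

Before using more leaves, flush the source and run another full blank. Small traces are normal, but if the peaks remain large, test the water, filters and solvent separately.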